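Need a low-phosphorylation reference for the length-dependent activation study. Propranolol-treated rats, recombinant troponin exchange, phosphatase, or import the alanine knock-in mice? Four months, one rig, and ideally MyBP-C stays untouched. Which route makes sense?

I'd use recombinant troponin exchange. Bacterially expressed troponin is unphosphorylated, the swap leaves MyBP-C in place, and it fits four months provided you can get the complex within a few weeks.

- Start with about 1 mg/ml whole cardiac complex overnight at 4 °C, using skinned myocytes or thin trabeculae. Include protease inhibitors and omit ATP, because kinases retained in freshly skinned tissue may phosphorylate the incoming troponin I even in the cold.
- Aim for at least 70% replacement, and check troponin I after exchange by Phos-tag and MyBP-C with phosphospecific antibodies.
- For the high-phosphorylation comparison, exchange tissue from the same hearts with S23D/S24D complex, or PKA-treated complex with the kinase removed. Include a sham exchange.
- Measure each preparation at sarcomere lengths of 1.9 and 2.3 µm, alternating the order.

Propranolol is the best fallback if protein supply stalls, but it lowers MyBP-C phosphorylation too. Phosphatase is quick for a pilot, or as a last step if troponin I stays phosphorylated after exchange, though it also acts on MyBP-C, regulatory light chain and titin. The knock-ins are better for intact muscle work, but import, quarantine and breeding could consume your four months.

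With one rig, settle the exchange conditions on gels first so that rig time goes to usable data.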